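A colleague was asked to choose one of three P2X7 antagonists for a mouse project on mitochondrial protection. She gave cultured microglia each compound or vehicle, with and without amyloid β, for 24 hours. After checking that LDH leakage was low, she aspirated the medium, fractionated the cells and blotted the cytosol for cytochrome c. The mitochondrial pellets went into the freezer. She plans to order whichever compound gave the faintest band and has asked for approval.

The order should wait, because these bands could favor the wrong compound. Microglia exposed to amyloid β appear to export released cytochrome c in microvesicles, and loading seems to depend on P2X7. An effective antagonist could reduce release yet leave a stronger cytosolic band, simply because less is exported. Low LDH does not exclude this.

She should blot the frozen pellets and divide cytochrome c by a marker unaffected by treatment, such as VDAC, to obtain m. For each compound and vehicle, percentage loss is L = 100 × (1 − m with amyloid/m without amyloid). The choice should rest on L(vehicle) − L(compound), with confidence intervals across independent experiments.

The evidence for export is limited, so her repeats should test it. She should clear the medium at 800 × g, return those cells to the harvest, and pellet vesicles at 10,000 × g. If cytosolic and vesicular gains account for the mitochondrial loss at equal cell equivalents, she can call it release. Otherwise, she should assay the remaining medium and report net depletion.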